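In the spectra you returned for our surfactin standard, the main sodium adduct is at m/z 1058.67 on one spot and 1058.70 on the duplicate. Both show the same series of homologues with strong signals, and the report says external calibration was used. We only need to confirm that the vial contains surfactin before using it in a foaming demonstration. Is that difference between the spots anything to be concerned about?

No, that difference is nothing to worry about. A gap of 0.03 at this mass is about 28 ppm, which is normal for externally calibrated MALDI, where small differences in crystal height and target position shift the reading. Both values fit the sodium adduct of C15 surfactin, calculated at 1058.67. Together with the strong homologue series on both spots, that is ample confirmation for your purpose, and there is no need to rerun it.

For the demonstration:

- Start at about 0.1 to 0.5 mg/mL in deionised water, since hard water can weaken the foam.
- Keep the pH around 8, because surfactin precipitates in acid. If you have the free acid and it dissolves slowly, 10 mM sodium bicarbonate helps.
- Fill a clean, capped tube about a third full and shake it for 20 seconds beside a control without surfactin.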